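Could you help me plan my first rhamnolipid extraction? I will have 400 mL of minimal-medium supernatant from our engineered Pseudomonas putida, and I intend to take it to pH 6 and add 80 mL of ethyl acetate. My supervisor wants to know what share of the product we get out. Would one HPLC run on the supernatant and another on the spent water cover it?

Those runs would suggest almost perfect recovery, when you should expect only a quarter to two thirds in the clear solvent. The rest leaves the water too, but you won't collect it in that layer.

Switch to pH 3. You will still lose product, but get less interphase between the liquids. Save that material, as re-extracting it is worth trying, though it may not work. Assay the clear solvent and multiply by the volume you actually collect. Divide by the starting rhamnolipid mass, and give your supervisor that number.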